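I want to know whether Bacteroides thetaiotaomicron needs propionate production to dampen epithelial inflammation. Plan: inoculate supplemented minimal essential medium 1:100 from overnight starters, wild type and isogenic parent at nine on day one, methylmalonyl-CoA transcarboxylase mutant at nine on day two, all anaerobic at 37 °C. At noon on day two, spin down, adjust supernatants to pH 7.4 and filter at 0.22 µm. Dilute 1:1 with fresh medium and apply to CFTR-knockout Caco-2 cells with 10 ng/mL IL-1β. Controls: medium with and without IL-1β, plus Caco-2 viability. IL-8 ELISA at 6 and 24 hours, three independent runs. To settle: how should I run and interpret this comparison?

Let's put the timeline on the board. By noon on day two, the wild type and parent have grown for 27 hours, and the mutant for only three. Comparing spent media assumes cultures of similar density and growth phase, usually stationary, so that each has conditioned its medium equally.

Could the mutant catch up? From 1:100 we need nearly seven doublings to regain starter density. At roughly one to two hours per doubling, we get at most three, even without a lag. We would probably have under a tenth of the parent's biomass, and nearly fresh medium. It would be short of acetate, succinate, vesicles and everything else secreted, along with propionate. Adjusting pH and checking Caco-2 viability won't correct that, and scaling by density can't equate early growth with stationary phase.

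As written, the mutant will probably suppress IL-8 less whether or not propionate matters. We should inoculate all three strains together, follow their growth, and harvest at matched phase and density, allowing longer if the mutant is slow. Then we measure propionate, acetate and succinate, and add an arm with mutant supernatant restored to the parent's propionate concentration. If the matched mutant loses suppression and add-back restores it, ideally confirmed by complementation, we can conclude that propionate production is needed. If it still suppresses equally, propionate production is dispensable here.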